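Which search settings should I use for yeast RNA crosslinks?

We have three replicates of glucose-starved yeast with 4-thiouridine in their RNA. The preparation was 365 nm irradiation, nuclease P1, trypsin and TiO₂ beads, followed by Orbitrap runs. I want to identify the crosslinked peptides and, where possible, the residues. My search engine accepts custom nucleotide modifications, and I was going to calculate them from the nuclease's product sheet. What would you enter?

Put +385.9916 Da on your list, however short you make it. This is 4-thio-UMP − H₂S + HPO₃, a single nucleotide with two phosphates. The product sheet will correctly say that P1 leaves 5′-monophosphates, but after TiO₂ this diphosphate can be your largest source of identifications. It may come from dinucleotides falling apart, although searching for intact ones won't find it.

1. Define the two core adducts as C9H12N2O11P2 (+385.9916 Da) and C9H11N2O8P (+306.0253 Da).

2. Do a wide trial search. Add the monophosphate extended by C (+611.0666), U (+612.0506), A (+635.0778) or G (+651.0727), plus versions with additional HPO₃ (+79.9663) or retained H₂S (+33.9877). Drop extras that lack persuasive spectra, as they invite false hits.

3. Set the adducts to be cleavable. Fragments might keep the entire adduct, a phosphate-loss product, just the base (+94.0167), or nothing. Use whichever combination gives the most spectrum matches at 1% false discovery rate.

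4. Open all residues to crosslinking and allow no fewer than two missed cleavages. Expect most hits to contain a missed cut, including nearly all those linked at lysine or arginine.

5. Don't include protein phosphorylation in this search. Do remember that a phosphopeptide with the monophosphate weighs exactly as much as the plain peptide with the diphosphate. Look for several ions showing that its serines, threonines and tyrosines carry no phosphate.

6. Prepare a parallel sample with lambda phosphatase, which works well on proteins and poorly on nucleotides. Count ordinary phosphopeptides in their own search to confirm a steep drop. The diphosphate should stay on top, indicating that the nucleotide carries the extra phosphate. If it drops too, suspect phosphopeptides. Passing this control doesn't excuse individual sites from step 5.

The evidence for this ranking comes from just one laboratory, so plot your own adduct distribution. A different nuclease, another enrichment or a phosphatase that attacks nucleotides could shift it. Don't reuse these masses for unlabelled RNA crosslinked at 254 nm.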